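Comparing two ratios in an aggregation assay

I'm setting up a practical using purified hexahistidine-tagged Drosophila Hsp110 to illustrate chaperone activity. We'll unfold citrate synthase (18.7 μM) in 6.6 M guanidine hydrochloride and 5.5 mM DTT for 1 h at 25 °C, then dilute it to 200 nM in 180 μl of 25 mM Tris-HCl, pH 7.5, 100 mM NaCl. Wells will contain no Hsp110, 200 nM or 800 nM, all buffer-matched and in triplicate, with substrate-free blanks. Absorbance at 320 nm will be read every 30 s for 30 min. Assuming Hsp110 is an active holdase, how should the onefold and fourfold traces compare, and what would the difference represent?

Diluting citrate synthase roughly 94-fold lowers the guanidine to about 70 mM, leaving unfolded chains with exposed hydrophobic surfaces that stick together. The aggregates scatter light, raising the apparent absorbance at 320 nm. A holdase binds these chains and keeps them soluble without needing ATP, so its capacity depends on how much is present.

Could simply adding protein have the same effect? Even 800 nM Hsp110 is only about 0.08 mg/ml, roughly a thousandfold below crowding concentrations, and ordinary folded proteins usually offer little protection at such a small molar excess.

The trace without Hsp110 should therefore rise fastest and approach the highest plateau. The onefold trace should rise more slowly and finish lower, and the fourfold trace should be lowest, possibly close to the blank. The gap between those two represents additional citrate synthase kept out of large aggregates by the extra Hsp110. It need not be a fourfold difference, because binding saturates and scattering depends on particle size. Students will be seeing dose-dependent holding of an unfolded protein.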